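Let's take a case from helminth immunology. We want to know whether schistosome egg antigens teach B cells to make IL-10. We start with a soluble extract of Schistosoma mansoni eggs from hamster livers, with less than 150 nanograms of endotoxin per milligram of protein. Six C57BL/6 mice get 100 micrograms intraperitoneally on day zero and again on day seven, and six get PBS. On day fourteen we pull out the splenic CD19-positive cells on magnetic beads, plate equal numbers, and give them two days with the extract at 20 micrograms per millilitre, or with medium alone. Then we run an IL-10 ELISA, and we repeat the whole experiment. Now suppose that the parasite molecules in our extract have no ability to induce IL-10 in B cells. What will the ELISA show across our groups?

Your ELISA measures all the IL-10 that accumulates in a well, whichever cell made it and whatever triggered it. With the parasite molecules inactive on B cells, two other sources deserve a look.

The first is endotoxin, since mouse B cells can make IL-10 through TLR4. Your limit works out to less than 3 ng/ml in culture and less than 15 ng per injection. That concentration can stimulate macrophages, but B cells are much less sensitive, and substantial IL-10 secretion usually takes hundreds of nanograms to micrograms per millilitre. You are roughly a hundredfold short of that, even at the upper limit. The injected amount is also unlikely to leave splenic B cells primed a week later.

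The second is carryover of other cells. Immunised mice will have egg-specific T cells that can release IL-10 on recall, and stray macrophages could respond to the endotoxin. However, a good CD19 selection leaves only a few percent non-B cells, and only a small fraction of the T cells among them will be antigen-specific. They might add a little signal, but a strong one would probably require a poor separation, which a routine purity stain would reveal.

I would therefore expect low IL-10, near the medium background or the detection limit, in all four conditions and in both runs. There may be a slight rise with extract, but no substantial increase from immunisation or restimulation. The stated endotoxin level is unlikely to give you a convincing false positive.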